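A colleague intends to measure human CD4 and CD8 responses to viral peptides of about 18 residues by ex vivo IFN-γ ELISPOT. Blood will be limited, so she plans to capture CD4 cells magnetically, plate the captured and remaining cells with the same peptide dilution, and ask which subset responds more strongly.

Her result would understate the CD4 response, because bead-selected CD4 cells lose substantial signal. She should capture CD8 cells instead, which still takes half the blood of two depletions. Left on M-450 beads, they roughly match CD4-depleted blood mononuclear cells for known herpes simplex virus 2 responses. Other antigens or beads need that comparison first. Her shared dilution would also cost one subset spots. I recommend one anti-CD8 separation, with bound cells at 3.3 µg/ml per peptide for CD8 and unbound cells at 0.33 µg/ml for CD4.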